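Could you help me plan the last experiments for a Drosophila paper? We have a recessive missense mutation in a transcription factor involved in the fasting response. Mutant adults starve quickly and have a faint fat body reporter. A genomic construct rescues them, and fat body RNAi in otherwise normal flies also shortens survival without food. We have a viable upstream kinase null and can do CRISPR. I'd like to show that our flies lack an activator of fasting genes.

Your results would also fit a protein that keeps repressing when fasting should turn it into an activator. Such alleles can be recessive and rescuable, and flies may starve early whether the factor is stuck or missing. I would proceed in this order.

1. Cross the driver and hairpin into the homozygous mutant. This matters most. Include control hairpins and wild-type backgrounds, and check depletion. A brighter reporter means the mutant protein was actively interfering. Expect starvation resistance to approach only that of a null.

2. Make two independent CRISPR nulls. Compare wild type, each heterozygote, each homozygote and missense over null. Harmful activity is indicated if both genotypes making only missense protein are worse than null homozygotes.

3. Assay several fasting transcripts in fed and fasted nulls and controls. Missing induction establishes a positive role, even if fed levels are normal.

4. Build the factor and kinase double null. Recovery of low basal expression, reversed by your genomic construct, shows repression without signaling.

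Claim loss of function only if effective depletion fails to revert the mutant and no readout is worse than the null.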